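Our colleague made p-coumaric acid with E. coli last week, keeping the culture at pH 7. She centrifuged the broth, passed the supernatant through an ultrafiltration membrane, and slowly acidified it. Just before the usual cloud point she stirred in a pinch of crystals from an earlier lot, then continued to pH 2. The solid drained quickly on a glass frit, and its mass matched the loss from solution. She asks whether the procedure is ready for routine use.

The procedure is sound. Seeding deserves caution when a product precipitates inside a live culture, as feruloyltyramine does, because the resulting broth can block a coarse filter despite lower supersaturation. Her product remained dissolved until she had removed the cells, so that concern does not apply. Seeding a clarified liquor is standard practice, and her quick filtration supports it.

She should keep adding crystals just before clouding, acidifying slowly, and washing with cold dilute acid. For routine use, she need only specify the seed mass and addition pH, and check each dried lot's purity.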